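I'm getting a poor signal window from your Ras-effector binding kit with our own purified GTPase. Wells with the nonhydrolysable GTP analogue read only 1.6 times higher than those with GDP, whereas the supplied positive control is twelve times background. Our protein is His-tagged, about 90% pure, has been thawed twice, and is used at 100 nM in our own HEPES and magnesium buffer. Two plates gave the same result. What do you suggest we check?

The likeliest cause is incomplete nucleotide loading. Purified Ras proteins usually carry GDP, which exchanges very slowly in magnesium. Your positive control suggests the detection reagents are working, so we would check these in order:

1. Reload the protein. Incubate about 20 µM GTPase with 1 mM analogue and EDTA in 5 mM excess over magnesium for 20 minutes at 30 °C. Add magnesium to 10 mM above the EDTA, chill and desalt. Treat the GDP sample identically. GMP-PNP competes poorly with GDP, so it may need alkaline phosphatase treatment, or you can use GTPγS.
2. Use a fresh aliquot, spun before loading, because repeated thawing can inactivate the protein.
3. Titrate from 10 nM to 1 µM, since 100 nM may be too little for a weak interaction or may saturate the capture reagent.
4. Run the positive control in your buffer, and switch to the kit buffer if its signal falls.

Include wells without GTPase. If both nucleotide conditions sit near that blank, suspect poor loading or inactive protein. If both are high, suspect nonspecific binding or an activating mutant that has retained GTP.

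If the window stays small, verify loading by HPLC, and check in the manual that your GTPase and tag suit the kit's effector and detection reagents.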